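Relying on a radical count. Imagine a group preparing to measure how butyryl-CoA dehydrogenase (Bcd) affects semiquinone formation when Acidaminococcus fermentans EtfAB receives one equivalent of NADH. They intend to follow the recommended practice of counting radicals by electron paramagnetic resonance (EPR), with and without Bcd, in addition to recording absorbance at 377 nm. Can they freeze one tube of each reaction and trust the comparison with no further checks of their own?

Replicate both endpoints and calibrate the counts before putting a number on the partner's effect. EPR is the right measurement, and Bcd does raise the yield, to about one anionic semiquinone per EtfAB at pH 7.0. The size of the gain is uncertain, however, and one pair of tubes cannot separate it from variation between samples.

Begin with independent anaerobic reactions, matched in everything except Bcd, and freeze them at completion. Prepare standards containing 5, 10, 20, 40 and 80 μM dithionite-titrated semiquinone. Choose a nonsaturating microwave power by confirming that the signal grows in proportion to the square root of the power. Record every tube at 130 K with identical settings. Plot the standards' double integrals against concentration, read the samples from that line, and divide by the EtfAB concentration.

The absorbance record cannot serve as confirmation. Followed at 4 °C with Bcd present, it barely moves even as the radical accumulates. Binding probably weakens the semiquinone's absorbance, so a fit with free-protein spectra could give too low a value, though NADH consumption and hydroquinone formation may account for much of the flat trace. A level trace is therefore no reason to reject a high count.

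An optical effect can be checked directly. Bring EtfAB to its maximal 377 nm peak with dithionite under anaerobic conditions, add Bcd at working concentrations, and compare the spectrum with the sum of the separate spectra at the same concentrations. Repeat with oxidized EtfAB, since a change in both mixtures is not specific to the radical. If only the semiquinone mixture changes, count it against equally concentrated unmixed semiquinone. A fall in the count means radical loss, whereas a steady count points to an optical effect in an unidentified flavin.

The group should keep EPR as its method and report the difference between replicated, calibrated yields, together with their spread.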